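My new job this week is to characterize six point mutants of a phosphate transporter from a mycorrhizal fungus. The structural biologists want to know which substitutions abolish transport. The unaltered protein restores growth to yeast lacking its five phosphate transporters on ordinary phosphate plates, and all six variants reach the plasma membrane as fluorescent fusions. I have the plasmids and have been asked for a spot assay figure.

"Abolish" is the difficult word. A variant could retain some uptake yet fall short of supporting growth unaided. I therefore need basal growth, which 1 mM glycerol-3-phosphate can provide. It goes into my precultures and, after I wash and starve the cells, into one of two matched phosphate series, each including zero phosphate. The vector control will also grow, so I am looking for a phosphate-dependent lead over it on the same plate. I will label nothing inactive before reading both series. This approach has limited validation, so labeled phosphate uptake should settle the key variants.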